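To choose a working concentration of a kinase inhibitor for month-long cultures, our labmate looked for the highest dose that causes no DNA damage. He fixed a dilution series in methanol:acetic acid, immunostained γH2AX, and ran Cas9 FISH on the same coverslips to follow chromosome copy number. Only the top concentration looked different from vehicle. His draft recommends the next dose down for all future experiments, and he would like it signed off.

Hold off on approving that dose. A no-damage threshold depends on detecting mild damage, which is exactly what his preparation hides. Acid ahead of immunostaining washes out histones, typically leaving about a third of the foci in badly damaged nuclei and next to none in lightly damaged ones. His recommended concentration could be injuring cells all month. No correction factor can rescue counts near zero.

Repeat the dilutions, fixing in methanol alone for 5 minutes at −20°C. Block, and complete both antibody layers. Afterward, refix for 20 minutes at −20°C in freshly mixed 1:1 methanol:acetic acid, wash in PBS three times, and continue to FISH. Labeling done in advance comes through with roughly its original count and needs no formaldehyde. Since contrast can decline, define the focus cutoff on the final preparations.

This has not worked equally well everywhere. Include a two-hour, 1 μM etoposide control, and confirm that its increase over vehicle resembles that on methanol-only coverslips. Only then should he pick the highest inhibitor dose that stays at baseline.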